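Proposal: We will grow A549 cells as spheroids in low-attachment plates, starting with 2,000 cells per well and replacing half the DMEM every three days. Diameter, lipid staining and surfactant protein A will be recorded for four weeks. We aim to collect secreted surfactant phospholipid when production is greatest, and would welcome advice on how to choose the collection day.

Review: Everything you monitor describes the system's state, while your aim concerns what it delivers. Such indicators can stay reassuring after a downstream process has broken. In the light-controlled protein trap LOVTRAP, for instance, the sensor resets promptly in darkness even when the released protein is never caught again.

A stable diameter and bright staining would similarly say little about synthesis and export. Choosing by them could lead you to collect from exhausted spheroids and call their yield the maximum.

In unpassaged A549 monolayers in DMEM, halted growth, lipid stores and returning surfactant protein A coincide with metabolic failure and cell death, probably through crowding. Secretion per unit protein crests around day 7, while phosphatidylglycerol synthesis fades to a trace by day 25. Those dates may not carry over to spheroids, so let measured output decide.

Sample on days 4, 7 and 10, and once in the fourth week, each after 48 hours with 0.5 µCi/mL carbon-14 acetate in serum-free medium. Count lipids extracted from the medium and assess death in unlabelled spheroids, since leaked membrane can imitate secretion. Choose the day with the highest counts per unit protein among healthy cultures.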